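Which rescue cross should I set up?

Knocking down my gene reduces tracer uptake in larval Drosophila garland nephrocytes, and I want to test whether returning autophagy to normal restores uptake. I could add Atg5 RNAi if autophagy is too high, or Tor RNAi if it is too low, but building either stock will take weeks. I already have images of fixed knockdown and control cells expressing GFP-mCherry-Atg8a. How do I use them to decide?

Most people would begin with red-only puncta or a red/green ratio, and here that could send you to the wrong stock. Garland cells seem to turn the reporter over too fast to display good autophagosomes, and the remaining mCherry is a poor guide to flux.

Let overall green intensity decide. Using images with matched settings, trace each cell at a consistent depth and obtain its mean GFP after background subtraction. Reduce these to one average per larva, then divide by the average of your control larvae. Five to ten animals per genotype is a reasonable start. Driver, temperature and UAS number must match, because you are assuming equal reporter production.

If the result is clearly below one, autophagy is probably elevated, so build the Atg5 RNAi stock. If it is clearly above one, autophagy is probably reduced, so try Tor RNAi.

The readout has not behaved consistently across labs. First cross each of those two lines to your reporter alone, expecting a GFP decrease with Tor RNAi and an increase with Atg5 RNAi. Also make sure your own knockdown does not shift plain GFP.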